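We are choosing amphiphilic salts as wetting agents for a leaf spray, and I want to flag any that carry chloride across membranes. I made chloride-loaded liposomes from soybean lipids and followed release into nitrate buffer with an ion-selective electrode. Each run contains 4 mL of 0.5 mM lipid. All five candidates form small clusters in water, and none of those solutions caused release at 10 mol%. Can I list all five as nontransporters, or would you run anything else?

Hold that label until you have dosed them from DMSO. Amphiphiles that cluster can leave an electrode trace flat when supplied in water despite being able to transport chloride.

Make each candidate up at 5 mM in neat DMSO and inject it, undiluted, into the stirring liposomes. Your sample holds 2 µmol of lipid, so 10 mol% is 0.2 µmol, or 40 µL. Then try 80 and 120 µL, because modest activity is easily missed. Subtract an equal-volume DMSO blank each time, and stop increasing if the solvent itself causes appreciable leakage.

Next, run water, 95:5 water/ethanol and DMSO stocks side by side at equal doses on a single liposome preparation. The evidence is narrow and inconsistent between labs, so your materials may behave differently. Some amphiphiles perform equally well from water/ethanol and DMSO in a pH-gradient assay, and why that outcome differs is unknown.

Finally, test the actual spray formulation, since you will apply it in water. Give the stock solvent and concentration for every entry in your table.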